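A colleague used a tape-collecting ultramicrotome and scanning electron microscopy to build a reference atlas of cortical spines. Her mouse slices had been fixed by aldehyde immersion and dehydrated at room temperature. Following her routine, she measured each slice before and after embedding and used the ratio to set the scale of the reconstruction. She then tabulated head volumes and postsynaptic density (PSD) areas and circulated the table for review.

The tracing is sound, but the scaling should be redone. A slice's outline need not track the structures inside it. With this processing, heads can end up nearly a fifth narrower than in high-pressure-frozen tissue, whereas PSDs hold their size, perhaps because they are dense protein scaffolds. Large heads do carry large PSDs, but that does not mean they shrink together. Her single ratio could therefore leave both columns wrong.

She should return to the unscaled reconstruction and report PSD areas directly from it. For heads alone, reasonable interim multipliers are 1.22 for diameter and 1.81 for volume. These should be labeled provisional, since reports conflict and the values may not transfer to other preparations, particularly perfused adult brain.

Before releasing the atlas, she should prepare chemically fixed and high-pressure-frozen, freeze-substituted samples from the same mice. The multiplier that best aligns their head profile areas gives the diameter factor as its square root, and cubing that gives the volume factor. A separate comparison of PSD lengths will show whether those can stay untouched.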